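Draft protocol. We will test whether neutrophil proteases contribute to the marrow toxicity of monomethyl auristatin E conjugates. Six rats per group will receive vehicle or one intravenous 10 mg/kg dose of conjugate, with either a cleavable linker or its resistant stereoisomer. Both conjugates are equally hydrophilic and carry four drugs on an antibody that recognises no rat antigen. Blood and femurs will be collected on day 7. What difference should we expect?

Comments. Antigen binding in the marrow would be the usual objection, but this antibody has no target in rats.

The weaker point is a stopping time inherited from a routine built for quick responses. Until it has had long enough, a slow process looks just like one that never happens. Impatiens buds seem to resist gene transfer after the customary two or three days with Agrobacterium, yet accept genes after six, for reasons unknown.

Your customary week suits acute marrow injury, which appears to reflect hydrophobicity and nonspecific uptake. With two equally hydrophilic conjugates, expect little suppression and little difference, even if the proteases matter. Damage from cleavage seems to build with successive doses, so this draft risks a false negative.

I suggest the following schedule, although its support is limited and the minimum number of doses is unknown.

1. Confirm that antibody exposure is matched.
2. Give vehicle or 10 mg/kg conjugate on days 1, 8, 15 and 22.
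3. Count neutrophils and reticulocytes before dosing on days 8 and 22, and again on day 29.
4. Move necropsy to day 29, and grade myeloid and erythroid cellularity in sternum and femur.
5. Make the late difference between conjugates the primary result.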